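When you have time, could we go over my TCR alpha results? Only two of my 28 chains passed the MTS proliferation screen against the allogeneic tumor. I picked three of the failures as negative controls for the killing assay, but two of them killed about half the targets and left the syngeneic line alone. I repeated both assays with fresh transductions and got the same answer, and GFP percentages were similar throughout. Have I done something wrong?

Probably not. Those two chains look active, and a tumor-only proliferation screen can miss real killers. These are the explanations I'd consider, likeliest first:

- The tumor may trigger killing without much proliferation. Division depends more on signal strength, costimulation and IL-2. Splenocytes sharing the tumor's MHC haplotype often reveal such chains, probably because they include professional antigen-presenting cells, though they won't present tumor-specific antigens. Adding 10 to 20 U/mL IL-2 may also help.
- MTS is a blunt readout here. It measures the whole well's metabolism, including the tumor's, even after irradiation or mitomycin C. Killing lowers that signal and can cancel out T cell growth. If your alphas pair with endogenous betas, only a small fraction of cells may respond, which is also easy to miss. Dye dilution by flow avoids both problems.
- The killing could be background alloreactivity from endogenous TCRs, which would also spare syngeneic targets. Your third, nonkilling chain argues against this, but GFP-only cells from the same preparation will settle it.

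I'd run one experiment with the two passes, the three failures and GFP-only cells. Rest them after transduction, label with CellTrace Violet, and measure division in live GFP-positive CD8 cells after three to four days with each tumor, with and without IL-2. Also plate 100,000 responders in round-bottom wells with 300,000 splenocytes from the tumor-matched or responder strain, pretreated with mitomycin C (25 µg/mL, 45 minutes, 37°C) and washed three times. Include anti-CD3/CD28 as a positive control. Alongside, measure killing at effector to target ratios of 10:1, 3:1 and 1:1.

Division only with tumor-matched splenocytes or added IL-2 supports the first explanation, while division with tumor alone means MTS missed the response. If GFP-only cells kill equally well, it's background. The GFP-negative cells in each well make a handy internal control for division.

If the two hold up, rescreen all 28, ideally by killing, because the other 23 failures may hide more hits. If CD107a and IFN-gamma staining or MTS is easier, use both tumor and splenocytes, since either can miss chains. Advance any chain that beats its syngeneic and GFP-only controls with either stimulator, and let killing decide, as splenocytes may carry antigens the tumor lacks. Confirm specificity with MHC class I blocking and a third-party tumor, and use GFP-only cells as your negative control from now on. Don't discard any constructs yet, as you may already have four candidates.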